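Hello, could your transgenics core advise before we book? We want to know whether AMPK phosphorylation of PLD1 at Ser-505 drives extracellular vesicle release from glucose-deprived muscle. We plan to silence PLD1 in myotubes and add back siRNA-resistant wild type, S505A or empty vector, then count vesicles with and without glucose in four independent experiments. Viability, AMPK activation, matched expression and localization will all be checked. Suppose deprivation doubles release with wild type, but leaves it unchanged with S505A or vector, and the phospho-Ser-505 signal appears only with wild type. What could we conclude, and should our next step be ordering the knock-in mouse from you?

A newly made S505A molecule folds, reaches its membrane and waits there until glucose is withdrawn. Matched expression and localization show that it gets that far. To support vesicle release, it must then presumably hydrolyze phosphatidylcholine to phosphatidic acid, and nothing in the plan shows that it can.

If replacing the serine damages catalysis, the protein would be present, correctly placed and inert. Its cells would behave like those given empty vector, exactly as in the supposed result. The same pattern would arise if the enzyme were sound but could no longer be activated by phosphorylation. The missing phospho-signal cannot separate these readings, since an alanine gives no signal in either case. Similar release in glucose would not separate them either, unless basal release demonstrably depends on PLD1.

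Other explanations are better covered. Viability measurements argue against debris from dying cells, rescue by resistant wild type answers off-target silencing, and four independent experiments can reasonably support a consistent doubling. AMPK activation shows that the stress was sensed, although it does not prove that AMPK is the kinase acting on this site.

The result would therefore show that PLD1 is needed for the deprivation response in these myotubes and that Ser-505 is important to that function. It would be consistent with AMPK-driven phosphorylation without establishing it. A knock-in would inherit the ambiguity, and could amount to an expensive catalytic null.

The existing constructs can resolve this main doubt. Measure PLD activity by transphosphatidylation in the silenced, reconstituted myotubes, comparing wild type, S505A and vector at baseline, after deprivation, and after an AMPK-independent stimulus such as phorbol ester. If S505A retains basal and phorbol-stimulated activity above vector, comparable to wild type, but loses the deprivation response, it is a selective regulatory mutant and the mouse is justified as a test of the site in vivo. If it is broadly impaired, that allele cannot answer the question and should not be made. Hold the booking until this assay is done.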